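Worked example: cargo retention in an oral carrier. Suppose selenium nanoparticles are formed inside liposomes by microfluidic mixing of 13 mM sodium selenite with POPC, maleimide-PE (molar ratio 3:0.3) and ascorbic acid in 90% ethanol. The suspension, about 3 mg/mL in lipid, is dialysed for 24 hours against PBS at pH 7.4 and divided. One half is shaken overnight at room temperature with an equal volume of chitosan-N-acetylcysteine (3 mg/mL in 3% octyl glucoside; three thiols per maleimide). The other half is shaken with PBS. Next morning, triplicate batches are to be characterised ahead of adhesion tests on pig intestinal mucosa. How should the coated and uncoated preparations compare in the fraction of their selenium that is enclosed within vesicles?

The chitosan arrives in 3% octyl glucoside, a detergent used to dissolve membranes. Mixing equal volumes leaves 1.5%, or about 50 mM, against a critical micelle concentration of roughly 20–25 mM. The lipid falls to 1.5 mg/mL, about 2 mM. That leaves more than ten detergent molecules per lipid beyond the free monomer pool, whereas roughly three suffice to solubilise POPC.

The vesicles will therefore become mixed micelles within minutes. Thiol–maleimide coupling can still proceed, but attaching chitosan to about one lipid in eleven at most will not preserve a sealed bilayer. The selenium particles will be released and may associate with the polymer.

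The coated preparation should thus have almost no selenium enclosed in vesicles, while the PBS half should retain roughly its starting fraction. Removing the detergent could re-form vesicles, but would recapture little cargo. Because selenium bound to chitosan could pellet or adhere to mucosa and appear encapsulated, the coating should be repeated without detergent and vesicle integrity confirmed before adhesion testing.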